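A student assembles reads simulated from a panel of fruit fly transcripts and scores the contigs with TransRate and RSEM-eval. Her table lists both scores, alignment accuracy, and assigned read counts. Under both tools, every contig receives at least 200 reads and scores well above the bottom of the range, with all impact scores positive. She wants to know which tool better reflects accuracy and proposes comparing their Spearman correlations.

Question 1. Under what circumstances would her proposal give a misleading ranking?

It can mislead when accurate contigs are contained in longer ones and forfeit their reads during probabilistic assignment. They collect at the bottom of the score range while their accuracy stays high. Because this can hurt one tool more than the other, such data call for correlations both including and excluding those contigs.

Question 2. Does her table show that happening?

It does not. Every contig retains at least 200 reads, none sits at TransRate's minimum, and none has an impact score at or below zero. No contig has been emptied by a competitor. A filter for bottom scores would remove nothing and simply repeat the same analysis.

Question 3. What should she calculate and conclude?

She should proceed as proposed, correlating each score with accuracy across all matched contigs and using average ranks for ties. If a paired bootstrap interval for the difference excludes zero, she can say that the tool with the higher correlation tracks accuracy better in this assembly.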